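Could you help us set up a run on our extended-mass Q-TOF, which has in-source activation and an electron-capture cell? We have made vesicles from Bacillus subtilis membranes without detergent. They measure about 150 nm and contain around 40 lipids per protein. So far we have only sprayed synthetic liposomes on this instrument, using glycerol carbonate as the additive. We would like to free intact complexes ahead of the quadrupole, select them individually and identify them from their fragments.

Choose the additive to suit the membrane, whichever analyzer follows the source. Glycerol carbonate is a strong supercharger suited to liposomes with up to 1,000 lipids per protein. You have roughly twentyfold less lipid to disperse, so a mild agent should do. Your larger risk is that crowded vesicles clump and interrupt the long averaging that electron capture requires. Ordinary glycerol, although usually removed before native MS, provides both gentle supercharging and membrane stabilization.

1. Wash the vesicles on a 100 kDa filter, then bring them to about 300 μg/mL protein in 500 mM ammonium acetate containing 5% (v/v) glycerol.
2. Spray from uncoated 4–5 μm tips, holding their size and position constant.
3. Keep collision-cell energy low and raise source activation until complexes emerge. Tune this yourself, since Orbitrap voltages will not transfer directly.
4. Run a glycerol-free aliquot at those same settings, because experience with this formulation is narrow and may not carry over to your source.

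Proceed to fragmentation once you have more resolved complexes and a signal that lasts a full acquisition.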